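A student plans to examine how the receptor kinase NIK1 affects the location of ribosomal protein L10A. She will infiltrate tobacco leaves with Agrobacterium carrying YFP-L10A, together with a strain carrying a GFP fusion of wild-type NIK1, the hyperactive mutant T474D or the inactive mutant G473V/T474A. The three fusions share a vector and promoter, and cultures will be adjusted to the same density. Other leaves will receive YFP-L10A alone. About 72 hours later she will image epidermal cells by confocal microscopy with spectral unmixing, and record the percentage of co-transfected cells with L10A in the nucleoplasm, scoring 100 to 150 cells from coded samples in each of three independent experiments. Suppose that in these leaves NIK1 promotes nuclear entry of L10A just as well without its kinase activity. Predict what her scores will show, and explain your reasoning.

If kinase activity is dispensable, I expect all three NIK1 proteins to move L10A, so I need to ask whether anything in the procedure would make them look different.

I first wonder about protein amount. A shared vector, promoter and culture density do not guarantee equal stability, and an active receptor may turn over faster. To create a false dependence on activity, however, the inactive mutant would have to fall below an effective level while remaining visible enough for its cells to count as co-transfected. With transient overexpression and only one or two substitutions, I think that is unlikely. She can compare unmixed GFP intensities in the scored cells.

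Next I consider the labels. GFP and YFP overlap, so GFP could masquerade as L10A. But NIK1 is a membrane protein, the score is nucleoplasmic, and unmixing should separate any cleaved GFP that reaches the nucleus.

Agrobacterium itself provokes defence responses, which might shift some L10A. All leaves receive it, including those with YFP-L10A alone, so it should mainly set the baseline. It would have to drive nearly every cell positive to hide the effect, which I have no reason to expect.

I therefore predict that wild-type NIK1, T474D and G473V/T474A will give similar percentages of cells with nucleoplasmic L10A, all above YFP-L10A alone. The hyperactive mutant should have no consistent advantage, and the inactive mutant should not fall to baseline, because each supplies the NIK1 protein that promotes entry.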